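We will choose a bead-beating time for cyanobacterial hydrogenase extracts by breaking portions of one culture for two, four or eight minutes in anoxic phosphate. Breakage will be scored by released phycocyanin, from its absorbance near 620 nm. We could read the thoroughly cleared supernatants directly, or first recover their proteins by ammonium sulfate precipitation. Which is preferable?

Reading a crude mixture made me ask whether its other constituents could suppress the signal. That happens when detection relies on a reaction they can hinder. Hydrogenase activity in such extracts fades despite anoxic handling, probably through small inhibitors or residual oxygen, which is why rate assays benefit from anaerobic desalting and 2.5 mM reduced glutathione.

Your score, however, is light absorbed by a pigment already present. No enzyme has to turn over, and cleared phosphate extract is the standard material for this measurement. Precipitation would only add losses. Read the supernatants directly against buffer, within the instrument's linear range, and take the shortest time that gives near-maximal release.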